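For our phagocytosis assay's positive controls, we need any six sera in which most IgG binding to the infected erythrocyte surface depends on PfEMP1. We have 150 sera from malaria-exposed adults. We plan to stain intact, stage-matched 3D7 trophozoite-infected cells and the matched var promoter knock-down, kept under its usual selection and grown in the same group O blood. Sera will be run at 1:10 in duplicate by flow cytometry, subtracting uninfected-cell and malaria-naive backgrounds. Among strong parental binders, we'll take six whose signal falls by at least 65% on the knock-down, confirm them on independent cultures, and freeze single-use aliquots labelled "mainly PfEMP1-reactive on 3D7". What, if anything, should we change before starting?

The aim is to find any six suitable sera among 150, so the screen can afford to miss many good ones. What matters is whether a serum could lose at least 65% of its signal on the knock-down without most of its binding depending on PfEMP1.

Incomplete silencing is the first concern. Residual PfEMP1 would preserve binding on the knock-down and shrink the apparent drop, making selection more conservative. Keeping the line under its usual selection limits that problem anyway. Likewise, a 1:10 dilution could saturate the strongest sera, but that would generally compress the difference between lines, costing candidates without admitting unsuitable ones.

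A false drop could arise if knock-down parasites were younger or their host cells differed. Stage matching and the shared group O blood address both, while subtracting uninfected-cell and naive backgrounds handles red cell antibodies and nonspecific binding. Choosing strong parental binders avoids unstable ratios from small signals, and confirmation on independent cultures guards against lucky measurements among so many sera.

The knock-down might also differ in other surface antigens. However, the manipulation targets var expression and leaves the export machinery in place, so RIFINs and STEVORs should still reach the surface. Some variation in their expression is possible, but it is unlikely to account for so large a loss in strong binders, given that PfEMP1 is expected to be the dominant surface target.

Parental var switching could alter which sera bind well over time. The repeat cultures give some protection, and the label claims reactivity only on 3D7. Binding does not guarantee opsonic activity, but the stated requirement concerns binding, and the phagocytosis assay will show their activity when they are first used.

I would start as planned, with no changes. I am confident that sera passing the threshold and the planned independent confirmation will deserve the proposed label, and reasonably confident that 150 exposed adults will supply six. Those can go straight into single-use aliquots.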